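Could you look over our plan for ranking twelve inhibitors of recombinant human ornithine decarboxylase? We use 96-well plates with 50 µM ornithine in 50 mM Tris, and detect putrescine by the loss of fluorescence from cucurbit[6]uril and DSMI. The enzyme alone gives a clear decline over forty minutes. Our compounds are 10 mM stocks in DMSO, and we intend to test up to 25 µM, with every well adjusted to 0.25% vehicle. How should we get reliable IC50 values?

The essential change is to bring DMSO down to about 0.005% or less at detection. It competes with DSMI for the cucurbit[6]uril cavity, leaving a signal fraction near 1/(1 + DMSO%/0.056). At 0.25%, expect to lose about four fifths before the enzyme does anything. Equal vehicle in all wells cannot give that range back.

1. Establish your own limit, as these numbers are not widely validated. Add 0 to 0.25% DMSO to the complex and to DSMI alone, including several levels near 0.005%. The free dye should be unaffected. Find the highest level that preserves the gap between no putrescine and saturating putrescine.

2. Remake any water-soluble compounds as aqueous stocks, which you can follow continuously. Your present stocks deliver only 0.5 µM within the limit.

3. For the rest, leave the reporter out of the reaction. Transfer timed aliquots into a reporter plate and read promptly. Divide the reaction's DMSO percentage by your limit to get the minimum dilution. Here 0.25/0.005 gives 50-fold, or 4 µL into 196 µL.

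4. Make sure you can see the product, because even complete conversion will now give just 1 µM putrescine. Prepare standards with the same ornithine and solvent, then choose the enzyme amount, substrate concentration and incubation time. Raise ornithine cautiously, since it inflates the IC50 of competitive inhibitors. If the response stays too small, consider fluorogenic derivatisation with DAB, which appears much more tolerant of DMSO.

5. Try 10 mM Tris, provided the pH stays steady. This may as much as double your window, but you will still need the dilution.

6. Run controls without enzyme. Vehicle wells should be almost as bright as solvent-free wells and respond similarly to a putrescine spike. Test all twelve compounds this way too, since they may bind the host.

Once those controls pass, fit rate against dose. A bright, steady signal then means inhibition, whereas one that is dim from the start suggests interference.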